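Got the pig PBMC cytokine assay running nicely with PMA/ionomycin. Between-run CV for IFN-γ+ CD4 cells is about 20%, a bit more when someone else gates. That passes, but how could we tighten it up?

A 20% CV is respectable for this assay, so I'd stick to cheap changes, starting with gating. Use one locked template with a written rule for the IFN-γ boundary and a few example plots. Keep the CD4 gate generous, since PMA lowers CD4, and include the CD4+ CD8α+ cells, which in pigs contain much of the memory response. Having two people gate the same ten files will show how much variation comes from analysis.

Then include an aliquot from one large frozen PBMC batch in every run, in triplicate. Tight replicates that shift between days point to thawing, stimulation or instrument setup, while scattered replicates point to pipetting or too few events. Aim for at least 400 IFN-γ+ CD4 events, which puts counting error near 5%.

At the bench, use single-use PMA and ionomycin aliquots, and keep cell number, time from bleed to processing, rest period and stimulation time constant. Stay with the same serum and antibody lots, and set the cytometer to bead targets.

Around 10 to 15% is a reasonable goal. Where a comparison matters most, run all of an animal's frozen time points together, with treatment groups balanced across runs.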